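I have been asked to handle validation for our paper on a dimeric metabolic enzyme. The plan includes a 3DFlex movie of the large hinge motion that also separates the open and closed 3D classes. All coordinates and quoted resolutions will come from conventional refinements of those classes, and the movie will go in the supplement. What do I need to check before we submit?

I would worry if we were building into the 3DFlex density. Some of those maps have spurious high-resolution correlation that appears in the unmasked FSC and vanishes under a tight mask, so I would first compare both curves with their conventional counterparts.

Here, though, no atom or resolution figure depends on 3DFlex. The movie just illustrates a broad motion that classification supports independently. I will run our normal FSC, geometry and map-to-model checks on the conventional maps and their models, and submit the movie with them.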